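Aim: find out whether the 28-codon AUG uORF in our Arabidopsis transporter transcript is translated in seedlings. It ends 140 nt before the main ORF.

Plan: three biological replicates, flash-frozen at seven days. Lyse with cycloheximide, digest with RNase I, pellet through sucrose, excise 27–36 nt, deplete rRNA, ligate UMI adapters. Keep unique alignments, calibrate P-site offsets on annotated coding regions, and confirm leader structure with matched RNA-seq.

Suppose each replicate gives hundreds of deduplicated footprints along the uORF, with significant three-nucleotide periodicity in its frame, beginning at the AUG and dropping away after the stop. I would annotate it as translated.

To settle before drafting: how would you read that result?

A 28-codon uORF spans about 84 nt, roughly three ribosome footprints, so the first question is whether start and stop peaks could account for the whole signal. Once reads are assigned to P-sites, those peaks occupy only a few codons at each end, leaving roughly twenty internal codons. Hundreds of deduplicated footprints give on the order of ten per codon in each replicate, enough to see a frame preference along the body. The UMIs make PCR amplification an unlikely source of that depth.

Cycloheximide can inflate leader occupancy when living cells keep initiating while elongation is blocked. Your seedlings are frozen first and meet the drug in a diluted lysate, where new initiation should be slow. Any residual pile-up would sit near the AUG and would not readily produce phased coverage through to the stop.

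Scanning subunits, RNA-binding proteins and folded RNA can also protect fragments, and some could pellet through sucrose. However, none has a reason to step in threes between this particular start and stop. Nuclease and ligation biases can create individual spikes, but are similarly unlikely to match both the frame and the boundaries. Your 27–36 nt cut includes the main footprint population at roughly 28–30 nt, and the offsets are calibrated independently of the uORF.

Spillover from the main ORF doesn't fit the distances. A ribosome at its start codon protects only about 12–15 nt upstream, against a gap of 140 nt. Unique alignments address reads from transporter paralogues, while the matched RNA-seq checks for an isoform that joins this sequence to the main coding region.

I would read that result as strong evidence that the uORF is translated in seven-day seedlings. I'm confident that the risk of a false annotation is small, so go ahead and annotate it as planned.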